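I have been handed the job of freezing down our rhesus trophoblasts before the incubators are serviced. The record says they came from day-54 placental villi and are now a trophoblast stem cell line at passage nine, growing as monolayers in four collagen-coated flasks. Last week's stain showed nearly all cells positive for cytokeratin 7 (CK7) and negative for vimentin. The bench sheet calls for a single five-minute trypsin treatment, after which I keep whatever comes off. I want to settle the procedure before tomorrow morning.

The instruction to keep the first harvest makes me pause, so I should work out whether it matters here. When someone starts from minced early rhesus villi, the first few mild digests can give mostly debris and cells positive for both CK7 and vimentin. The good trophoblasts may need another couple of hours of repeated digestion to leave the tissue. With that starting material, I would set aside the first three rounds and collect the next five.

My cells, though, are an established line in a single layer. They left the villi nine passages ago, the enzyme can reach all of them at once, and both markers have already been checked. There is no tissue holding back a better population. Throwing away the first harvest would mean throwing away the culture, and prolonged trypsin would only damage it. I will follow the bench sheet.

1. I will check that the flasks look healthy and uncontaminated, then label the vials with the line, passage and date.
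2. I will remove the medium and rinse with calcium- and magnesium-free PBS.
3. I will cover each monolayer with the usual trypsin and incubate at 37 °C for about five minutes, watching for rounding and tapping to release the cells.
4. Once they lift, I will stop the enzyme with medium containing 10% serum and look under the microscope to confirm that the flasks are nearly bare.
5. I will combine the suspensions, count viable cells and spin at about 200–300 × g for five minutes.
6. I will resuspend at the line's usual density in freezing medium with 10% DMSO, cool at about 1 °C per minute to −80 °C, and transfer to liquid nitrogen the next day.
7. I will thaw one vial later to confirm attachment and growth.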